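Dear colleague,

A galactosidase digest is supposed to tell a chemist whether a sugar chain ends in galactose. The enzyme clips it off, and a peak shifts. Yet some zebrafish egg chains end in two linked galactoses that resist the usual bovine enzyme, even while control chains digest perfectly. A positive control speaks only for the molecular setting in which it presents the target. That brings me to your project.

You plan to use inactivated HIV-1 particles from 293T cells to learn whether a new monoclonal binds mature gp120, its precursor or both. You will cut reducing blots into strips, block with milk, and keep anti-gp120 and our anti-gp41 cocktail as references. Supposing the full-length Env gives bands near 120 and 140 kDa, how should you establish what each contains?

Your references must also recognise one target in different surroundings, and a failure there looks exactly like absence. Free gp41 is your control chain, while gp41 still joined to gp120 may be the resistant one. If you labelled both bands gp120, you could credit your monoclonal with binding mature protein when it really binds precursor.

An anti-gp41 cocktail can give strong free gp41 staining and still miss gp160 running near 140 kDa. We don't know why, and the evidence covers one clone, so regard the upper band as probable precursor and test it. Check your strain for the 2F5 epitope, in the membrane-proximal external region, then use that antibody at 2 µg/ml with known gp160 and Env-free particles. Look for specific staining, even weak, of the upper band alone. Back this with complete PNGase F digestion, expecting about 60 and 90 kDa. Don't substitute Endo H, which can leave both near 90.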